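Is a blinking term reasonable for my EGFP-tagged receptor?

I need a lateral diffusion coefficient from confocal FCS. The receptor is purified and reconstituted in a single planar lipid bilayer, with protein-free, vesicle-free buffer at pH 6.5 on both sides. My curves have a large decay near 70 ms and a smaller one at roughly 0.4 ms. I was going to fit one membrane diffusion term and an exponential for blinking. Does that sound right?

Yes, go ahead with that model.

An early decay deserves suspicion when you measure the surface of an intact cell. The focus then reaches into the cytoplasm, where tagged receptor on internal membranes can diffuse through it in about a millisecond and imitate blinking. Those measurements can need an additional 3D diffusion term.

Your receptor, however, sits in one bilayer with only buffer above and below. There is no pool moving through the rest of the focus, so a 3D term would have nothing to describe. EGFP also flickers through reversible protonation on submillisecond timescales, especially in mildly acidic buffer.

Use this expression:

G(τ) = (1/N)[1 − B + B·exp(−τ/τB)]/(1 + τ/τD) + G∞

Here N is the apparent particle number, B the dark fraction and G∞ the offset. Start the blinking time τB at 0.4 ms and the diffusion time τD at 70 ms, and inspect the weighted residuals as you normally would. Then report D = w₀²/(4τD), using your calibrated lateral focal radius w₀.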